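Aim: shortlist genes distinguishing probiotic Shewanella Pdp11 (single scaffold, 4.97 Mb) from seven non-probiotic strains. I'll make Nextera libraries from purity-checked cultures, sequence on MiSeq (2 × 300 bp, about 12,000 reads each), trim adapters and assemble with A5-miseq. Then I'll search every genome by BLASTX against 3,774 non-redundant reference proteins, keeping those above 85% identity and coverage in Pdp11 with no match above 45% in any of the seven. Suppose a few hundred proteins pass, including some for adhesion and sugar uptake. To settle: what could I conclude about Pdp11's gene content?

Your filter treats a missing match as a missing gene, so it depends on how completely the seven strains are sequenced. Twelve thousand 300-base reads give 3.6 Mb, or 7.2 Mb if you mean pairs. For a 5 Mb genome, that is only about 0.7 to 1.4-fold coverage. Even with random sampling, roughly a quarter to a half of each genome would never be read. Trimming and overlapping mates reduce coverage further, and A5-miseq needs overlapping reads, so it will probably assemble only a small fraction.

This error does not cancel, because Pdp11 is essentially complete while its comparators will be mostly gaps. Having seven helps, but not enough. As a rough illustration, if each assembly detects 30% of its genes, a gene shared by all seven is missed in every one about 8% of the time. Among a few thousand shared proteins, that alone gives a few hundred false candidates. Genes carried by only one or two comparators would be missed far more often, and adhesion and sugar uptake genes would readily turn up by chance.

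You could conclude that Pdp11 carries homologues of those proteins, but not that they distinguish it from the other strains. Unless the read count is a typo, sequence to about 50-fold, roughly 400,000 to 500,000 read pairs per strain. Confirm that each assembly recovers nearly all expected single-copy core genes, repeat the search, and verify absences by mapping raw reads to Pdp11. The survivors would be a sound shortlist for testing probiotic function.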